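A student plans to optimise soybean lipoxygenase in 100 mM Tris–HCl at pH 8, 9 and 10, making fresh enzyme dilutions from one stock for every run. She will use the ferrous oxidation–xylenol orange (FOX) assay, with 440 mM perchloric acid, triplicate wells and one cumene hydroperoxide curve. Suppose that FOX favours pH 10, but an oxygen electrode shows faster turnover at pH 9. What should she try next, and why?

Model answer. Ageing of diluted enzyme is the usual suspect, but she makes it fresh each time.

The weak point is that a single conversion factor is applied to chemically different solutions. An assay may respond more strongly in one solution than another, and when the solution is itself the experimental variable, this bias looks like an experimental effect.

Her three buffers are those solutions. Although the acid brings every well to nearly the same pH, the FOX response to cumene hydroperoxide in Tris is about 1.6 times as large at pH 9 as at pH 8, and about twice as large at pH 10. The mechanism is unknown. A shared curve thus flatters pH 10 and could displace the optimum, however well the triplicates agree.

She should next calibrate in each buffer at each pH, using the same batches and concentration as the reactions. Each series needs its own blank and its own linear fit, staying below about 90 µM. She should subtract the no-enzyme control from each sample, divide by the matching slope, and confirm that a known amount of the actual product reads correctly in all three buffers. If calibration explains the disagreement, the recalculated rates should rank as the electrode's do.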